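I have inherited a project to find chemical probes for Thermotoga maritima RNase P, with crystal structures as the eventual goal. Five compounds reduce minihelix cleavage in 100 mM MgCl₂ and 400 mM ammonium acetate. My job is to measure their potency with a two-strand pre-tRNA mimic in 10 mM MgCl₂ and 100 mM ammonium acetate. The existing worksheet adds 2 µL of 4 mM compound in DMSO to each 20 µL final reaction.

What catches my eye is that magnesium falls tenfold and salt fourfold while DMSO stays at 10%. A bacterial RNase P can cope with 30% on a minihelix in the richer buffer and only about 2% on a mimic in the leaner one. I should expect a much slower reaction, possibly an unusable one. Weaker RNA folding or substrate binding might be responsible, but that is untested, and I cannot assume the same limit for every species.

Before making any stocks, I will measure initial rates with the mimic in its own buffer at 0, 0.5, 1, 2, 5 and 10% DMSO. I will divide each by the rate without solvent and accept ratios close to one. If 10% qualifies, the worksheet can stay.

The percentage I need is 100 × highest dose / stock concentration. My highest dose is 400 µM, so a 2% limit would require 20 mM stocks, and a 1% limit would require 40 mM. If the compounds will not dissolve that far, I will take fresh solid into PEG 200. That solvent can work at 10% final, although I must confirm solubility and repeat the rate titration with it.

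Next I will record a time course in the chosen solvent and select readings from its linear portion. Every plate gets solvent-free wells alongside vehicle wells. Otherwise, I could label a badly inhibited control as fully active.

I will verify cleavage and inhibition on a denaturing gel in case fluorescence is fooling me. Potencies may rise or fall considerably, so I will also look for direct binding and dose-dependent displacement of substrate, and check whether the compounds merely stick to the substrate RNA.

When we reach soaking, even 5% DMSO could damage crystals of the protein subunit. I will try a spare crystal first and keep ligand stocks in 50% PEG 400 as an alternative.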